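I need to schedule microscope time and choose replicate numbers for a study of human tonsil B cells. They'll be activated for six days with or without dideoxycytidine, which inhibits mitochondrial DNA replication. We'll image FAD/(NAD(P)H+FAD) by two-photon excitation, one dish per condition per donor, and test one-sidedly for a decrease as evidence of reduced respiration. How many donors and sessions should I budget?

Any calculation inherits the assumption that six days of impairment pushes the signal the same way as six minutes. But cells reorganize under prolonged stress, and their new baseline can lie on either side of normal. If treated cells never build up NAD(P)H, their ratio could rise. No number of donors would rescue our one-sided test, and we'd call the drug harmless to respiration.

In activated mouse B cells, defective mitochondrial DNA replication can produce just that combination of near-resting NAD(P)H, a higher ratio and less respiration. With mixed results between labs and no proven mechanism, I can only suspect it in ours.

I'll book a pilot first, with eight dishes per donor: resting and activated, treated and untreated, each with and without glucose. Starts must be staggered to allow 45–60 minutes of equilibration. Each dish needs a baseline in both channels, then imaging to a plateau after oligomycin, titrated around 10 µM. If a blunted NAD(P)H rise agrees with oxygen measurements, I'll use its variation between donors to size the study, and test the baseline ratio two-sidedly.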